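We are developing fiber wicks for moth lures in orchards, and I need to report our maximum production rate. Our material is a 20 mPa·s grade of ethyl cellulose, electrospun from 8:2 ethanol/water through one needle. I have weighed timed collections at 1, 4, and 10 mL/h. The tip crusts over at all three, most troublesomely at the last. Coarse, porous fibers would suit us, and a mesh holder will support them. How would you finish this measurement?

A maximum reported from those three runs could be far too low, because they may all lie below your best operating range. With the 10 mPa·s grade at 20% in your solvent, spinning can recover at 100–150 mL/h and deliver porous microfibers free of beads. The likely reason is that liquid leaves the tip before it can crust, then precipitates as ethanol escapes. Your crusting makes this worth testing, although recovery is not established for your grade.

First confirm that your pump can push the thicker solution, and set up for downward spinning onto a grounded collector in a fume hood. Starting at 15 kV across 20 cm, add runs at 30, 60, 100, and 150 mL/h. Carry on past stop-start jetting. A cone that draws back into the bore while the jet steadies is a good sign.

Gather ten minutes of fiber each time, dry it under vacuum, and multiply its mass by six for hourly output. Report the highest reproducibly steady setting at which electron microscopy shows neither beads nor fusion.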